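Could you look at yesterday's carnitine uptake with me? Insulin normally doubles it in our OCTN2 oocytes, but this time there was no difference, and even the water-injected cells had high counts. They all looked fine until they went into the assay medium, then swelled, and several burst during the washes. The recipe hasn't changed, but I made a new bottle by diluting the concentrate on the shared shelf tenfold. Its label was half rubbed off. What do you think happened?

Your new medium was almost certainly hypotonic. Most likely the concentrate wasn't 10×, or it was a different solution altogether. A 5× stock diluted tenfold, for example, would give about 100 mOsm/kg instead of the roughly 200 that oocytes need.

That would explain everything you saw. The cells took up water, their stretched membranes leaked, and carnitine entered without needing OCTN2. This raised the counts in the water controls and buried any insulin effect, so I'd exclude the run. It gives you no reason to doubt your insulin or cRNA.

The quickest check is to measure the osmolality of yesterday's bottle alongside some known good medium. A conductivity meter will also reveal a large salt shortage.

- If it reads about half the expected value, you probably used a 5× stock. About a tenth suggests the bottle was already at working strength.
- If it is low but a careful fresh dilution reads normally, the slip was in yesterday's dilution.
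- If it reads normally, check the pH and anything added on the day, particularly the volume of tracer and its solvent. Normal osmolality still doesn't prove that it was the right solution.

Whatever the reading, make new medium from the salts, and flag the shared bottle so nobody else uses it. If yours is ND96, that means 96 mM NaCl, 2 mM KCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4 to 7.5. Remake any wash, insulin or tracer solutions prepared from the suspect bottle too.

Before using more label, leave five spare oocytes in the fresh medium and five in yesterday's for an hour. Swelling only in yesterday's confirms the culprit without any instruments. Then repeat with oocytes that never touched it, since the survivors may stay leaky. Once the water controls are back to their usual low counts, I'd expect your doubling to return.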